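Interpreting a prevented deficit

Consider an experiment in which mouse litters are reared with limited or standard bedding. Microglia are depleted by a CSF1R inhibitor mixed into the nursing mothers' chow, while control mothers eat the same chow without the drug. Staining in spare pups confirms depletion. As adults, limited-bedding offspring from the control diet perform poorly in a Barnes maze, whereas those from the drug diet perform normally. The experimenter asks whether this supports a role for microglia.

Before interpreting a rescue, ask what the controls experienced. When newborns are depleted with injected clodronate liposomes, their controls undergo anesthesia and receive empty liposomes that microglia engulf. A deficit might then require stress plus that second challenge, and saline and uninjected groups are needed under both rearing conditions.

Here the drug arrives through the mother's food. Control pups meet no needle, anesthetic or liposome, so their deficit already estimates the effect of rearing alone. Extra injection controls would answer no relevant question, and the ordinary factorial analysis is appropriate.

Within each diet and sex, subtract the standard-bedding mean from the limited-bedding mean. Then subtract the control-diet effect from the drug-diet effect and give a confidence interval for this interaction. Treat the litter as the experimental unit, since bedding and diet were assigned by cage. Check how long depletion lasted and whether the drug changed performance after standard rearing.

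If the rearing effect is clearly smaller with the drug, and unstressed mice are unharmed, report support for microglial involvement, noting that CSF1R inhibitors also affect other macrophages.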